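Dear Tomas,

When does a label become part of the experiment? Biochemists test whether two bacterial shell proteins assemble together by tagging both and purifying one. With both tags at the C-terminus, the partnership looks feebler than it is. One tagged protein is probably clipped by proteases, and the rest is unexplained.

Chemists meet the reverse trouble when trapping the RNAs that a drug binds. A capture tag built into their probe drags down unrelated RNA, probably by sticking to it. In both fields, the means of detection distorts the apparent interaction.

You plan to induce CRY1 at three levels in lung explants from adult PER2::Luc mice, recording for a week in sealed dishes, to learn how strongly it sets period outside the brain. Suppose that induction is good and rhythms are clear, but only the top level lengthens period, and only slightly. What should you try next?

You would be watching the machinery through a label on one of its moving parts, where it could add or remove contacts. PER2 and CRY1 are your pair of shell proteins, and luciferase is your tag. If it dulls the response, you might wrongly decide that lung hardly cares about CRY1. You can't readily move this tag or attach it afterwards, so you need a different mouse.

Try pCry1-Luc, which leaves PER2 native. In suprachiasmatic slices, it shows up to twice the lengthening of PER2::Luc, and responds to a dose that seems idle in the fusion line. Other differences between the lines could contribute, and for lung I have only a suspicion. Run both lines together with one vector batch, keeping vehicle and all three levels. If the pattern carries over, pCry1-Luc should lengthen more, perhaps even at your lowest level.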